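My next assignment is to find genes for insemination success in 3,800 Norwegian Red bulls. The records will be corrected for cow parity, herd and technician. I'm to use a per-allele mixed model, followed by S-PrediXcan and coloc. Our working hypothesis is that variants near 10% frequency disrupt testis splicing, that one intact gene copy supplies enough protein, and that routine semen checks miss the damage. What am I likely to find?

Differences among cows and farms could masquerade as bull effects, but the corrections address those.

What catches my eye is the spare capacity between the molecule and the outcome. In a buffered system, the intermediate can change steadily while the outcome holds level and then drops. A linear model suits the first relationship and catches little of the second.

Here, splicing should follow dosage while fertility falls only in homozygotes, about 38 of my bulls per locus. Nearly 700 healthy carriers will swamp them, leaving less than a fifth of the recessive chi-square. I'd probably find good splicing predictors and few fertility associations, and be tempted to reject a correct hypothesis.

So the two halves need different codings. S-PrediXcan combines weights with z-scores, and I can pair dosage weights with recessive z-scores because both can point to one haplotype. I'll add 1/0/0 and 0/0/1 scans, requiring tested homozygotes above 0.5%, which my expected 1% clears. I'll keep each variant's smaller P value and reverse the 1/0/0 effects. Where these outperform the additive scan, they go into both S-PrediXcan and coloc with no significance filter. As the gene P values are only approximate, I'll check inflation between peaks and insist on PP.H4 above 0.8.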